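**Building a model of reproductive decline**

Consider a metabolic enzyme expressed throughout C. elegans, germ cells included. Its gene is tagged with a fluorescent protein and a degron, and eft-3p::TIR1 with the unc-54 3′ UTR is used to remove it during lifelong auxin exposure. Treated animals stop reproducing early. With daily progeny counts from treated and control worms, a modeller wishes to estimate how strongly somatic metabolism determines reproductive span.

Fitting these counts could credit the soma with a germline effect, because this supposedly somatic driver can also degrade targets extensively in germ cells. Findings vary among labs, so verify it for this enzyme. At matching exposure and age, divide background-subtracted germ cell fluorescence by the corresponding value in tagged worms lacking TIR1. Next, compare reproduction after germline-only depletion (sun-1p::TIR1) and single-tissue depletion (such as ges-1p::TIR1), measuring germline enzyme in each. Estimate somatic effects only from strains that demonstrably retain it. Otherwise, leave the tissue unassigned in the model.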